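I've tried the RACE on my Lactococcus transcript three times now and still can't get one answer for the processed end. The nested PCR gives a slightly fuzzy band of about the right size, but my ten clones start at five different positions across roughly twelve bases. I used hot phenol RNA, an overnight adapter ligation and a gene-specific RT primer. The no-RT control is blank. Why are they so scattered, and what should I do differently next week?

My best bet is that the processed end really is ragged. RNase Y can cut at several neighbouring positions, and RNase J can then trim the product, so a fuzzy band and five starts within twelve bases are quite plausible. Ten clones are too few to show which end dominates.

There are three explanations worth separating:

- Real heterogeneity gives the same spread in independent cultures. In that case, report the cluster and its commonest position.
- Damage during extraction or overnight ligation gives ends that change between preparations. Quench the cells quickly, check the rRNA before and after incubation, and shorten the ligation.
- PCR bottlenecking lets a few molecules dominate, so even replicates from one RNA disagree. Use more input and fewer cycles.

Check your existing reads first. If the adapter is intact and joins directly to the transcript, premature RT stops are not the cause, because those cDNAs never reach the adapter. Discard clones without a clean junction.

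Next week, prepare RNA from three cultures and ligate about 2 to 5 µg of each with T4 RNA ligase 1 for two hours at 25 °C, with RNase inhibitor and 10 to 15% PEG 8000. An adapter with a few random bases at its 3′ end reduces ligation bias. Try a single PCR of 25 to 30 cycles, pool triplicate reactions, and send the product for amplicon sequencing. Avoid cutting a narrow gel slice, which would select among the ends. If you must clone, pick 20 to 30 colonies per culture.

Include a no-ligase control and assay a known sharp end, such as mature 16S rRNA. A sharp control beside a reproducible cluster argues strongly for biology, whereas scatter in both points to handling.

If it remains unclear, run primer extension with a labelled primer 60 to 100 bases downstream, beside a sequencing ladder. That shows the distribution without ligation or PCR.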